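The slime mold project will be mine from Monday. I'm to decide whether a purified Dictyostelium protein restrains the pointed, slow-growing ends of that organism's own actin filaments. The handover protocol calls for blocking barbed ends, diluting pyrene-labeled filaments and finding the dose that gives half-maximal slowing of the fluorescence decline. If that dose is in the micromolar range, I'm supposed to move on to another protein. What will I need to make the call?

The protocol only watches subunits leave, and I also need to watch them arrive. With purified skeletal muscle actin, human SH3BGRL and SH3BGRL-3 need some 100 to 250 times more protein to slow departure than to inhibit growth, although the standard capper tropomodulin-3 needs no extra. I can't carry that ratio over to an amoeba, but anything similar would have me abandoning a good inhibitor.

I'll incubate my candidate with 0.8 µM filamentous actin plus 8 nM barbed-end capping protein. Final doses will be zero, a hundredth, a tenth and all of the dilution midpoint, with 0.2 µM tropomodulin-3 in a separate tube. Then I'll supply 2 µM monomers, 8% pyrene-labeled, in polymerization buffer and take initial slopes.

No inhibition anywhere sends me first to the barbed-end block. Failure of my candidate alone sends me to the microscope to look for extra filaments masking its effect.

If halving growth takes about the whole dose, I'll move on. If the small doses work well, I'll keep the protein, titrate it beside tropomodulin-3 in both assays and record both midpoints.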